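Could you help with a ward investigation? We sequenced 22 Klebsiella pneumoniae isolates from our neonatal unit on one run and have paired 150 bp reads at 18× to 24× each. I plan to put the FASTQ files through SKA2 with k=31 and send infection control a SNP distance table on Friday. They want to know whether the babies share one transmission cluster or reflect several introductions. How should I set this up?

Choose the minimum k-mer count from your reads before building anything. At your depth, many real k-mers appear fewer than the default five times and are discarded as errors. A multi-isolate alignment can lose over half its SNPs, so separate introductions may look like one cluster.

1. Run `ska cov` at k=31 on several isolates, including the shallowest. Inspect the fit and suggested cutoff. The histogram's trough is a more sensitive alternative.
2. Run `ska build` on the reads with that `--min-count`, probably 3.
3. Compare the totals from `ska nk` with genome size. Too few split k-mers suggest dropout, and too many suggest errors or contamination.
4. Run `ska distance`, inspect each pair's missing sites, and repeat the build at neighbouring thresholds. If cluster membership stays unstable, sequence deeper or check by read mapping.

Give infection control the depths and threshold, and explain that roughly a tenth of SNPs may still be missing, with an occasional false one. These expectations rest on simulation, so your own comparison across thresholds matters.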